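Measure the standard compartments of fly brains, and you might hastily call the sexes almost identical. Yet some regions are much larger in males. They ignore the textbook boundaries, so their enlargement gets averaged with ordinary tissue.

Similarly, geneticists seek regulatory proteins by asking whose DNA binding sites are disrupted by variants that alter DNA accessibility. Across a mixed tissue, a protein working in one cell type vanishes among irrelevant sites. Both measurements include more than the part that changes.

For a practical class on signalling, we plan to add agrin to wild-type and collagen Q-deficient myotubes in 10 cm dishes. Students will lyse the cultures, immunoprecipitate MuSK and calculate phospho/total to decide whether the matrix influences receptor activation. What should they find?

This measurement, too, extends beyond the responsive part, letting bystanders blur the result.

| Case | Informative part | Also counted |
|---|---|---|
| Brain | Male-enlarged regions | Surrounding tissue |
| Variants | One cell type's sites | Unrelated sites |
| Myotubes | Surface MuSK | Internal MuSK |

The table cannot predict direction. Limited evidence shows that collagen Q loss lowers surface MuSK, preserves the total and raises phosphorylation per surface receptor. Expect similar ratios, inviting a false "no effect".

Unlike an image, a lysate cannot be subdivided by location afterwards. Students should therefore label parallel unstimulated dishes with membrane-impermeable biotin, capture with streptavidin, and measure MuSK against transferrin receptor. After confirming equal totals, they should divide phospho/total by surface MuSK, both relative to wild type, and report all three numbers.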